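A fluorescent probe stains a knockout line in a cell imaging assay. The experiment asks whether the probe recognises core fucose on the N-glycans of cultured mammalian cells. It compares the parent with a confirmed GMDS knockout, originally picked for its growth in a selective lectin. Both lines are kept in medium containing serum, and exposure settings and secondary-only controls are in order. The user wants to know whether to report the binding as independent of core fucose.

The likely issue is that the knockout may still carry the sugar. GMDS helps make GDP-fucose, but cells can also obtain this donor by salvaging fucose. FUT8 is the transferase that attaches core fucose, so deleting it is the direct test. Growth under selection does not certify a blank image, because survival and staining can need different amounts of receptor. Equally, a line that fares poorly under selection may still stain weakly.

To resolve this, stain the parent, the GMDS knockout and a FUT8 knockout together, using the intended probe concentration and incubation time. Subtract each line's secondary-only background and divide by the corrected parental intensity, in at least three independent experiments. Accept a line as negative only if it matches its own background.

If only the FUT8 knockout loses staining, core fucose is required and residual fucosylation is the probable explanation. Confirm this by glycan analysis, since leakiness varies with cells and medium and should not be assumed. If the FUT8 knockout also stains, verify that it lacks core fucose before reporting independence.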